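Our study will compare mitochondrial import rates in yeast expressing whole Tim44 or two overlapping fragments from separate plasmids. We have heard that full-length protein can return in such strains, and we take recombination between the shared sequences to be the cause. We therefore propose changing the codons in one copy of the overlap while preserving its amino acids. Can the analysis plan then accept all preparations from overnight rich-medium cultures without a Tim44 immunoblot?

Retain both plasmid selections and make a clean immunoblot a condition for including every preparation. Recoding addresses recombination, which is only one possible source of intact Tim44. A few contaminating cells, or cells still carrying the original wild-type plasmid, could also overgrow the slow split strain, and new codons would not stop them.

**Culture.** Both markers will be selected on all plates and in all liquid cultures, including the last expansion. Cells will be grown in glucose at 30°C and harvested in log phase, the combination under which mitochondria show no detectable full-length protein. One nonselective night can be enough for it to return in the original design.

**Verification.** Each preparation, recoded or otherwise, will be blotted beside a full-length control with antibodies recognising both fragments and intact Tim44. This detects the whole protein regardless of its origin. Long-passaged lines will be checked again.

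**Inclusion.** Blots will be scored before import rates are examined. Split-strain preparations with a full-length band will be discarded and replaced from verified colonies, and only those that pass will enter the comparison.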